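When cells continuously take up and degrade an antibody-bound cargo, a more active antibody can leave them dimmer. In neonatal mouse primary microglia exposed to low-dose insoluble tau, anti-tau mouse IgG1 antibodies lower cellular tau staining to roughly one-third to two-thirds of control. Preventing an antibody from engaging Fcγ receptors does more than cancel this lowering: staining rises to about twice control. Scoring brighter cells as better uptake therefore reverses the ranking, putting an antibody that cannot engage these receptors above its active parent.

Staining reflects entry minus loss, so a snapshot gives neither rate. The lowering depends on Fcγ receptors, probably because they speed lysosomal degradation, although a change in how much tau enters or sticks to the cells remains possible.

1. Expose cells to tau with each candidate or a matched isotype control. Workable conditions are about 6 ng/ml tau in serum-free medium, premixed with 10 µg/ml antibody for 30–45 minutes at 37°C. After washing, fixing and permeabilising the cells, detect tau with a non-mouse antibody against a distant epitope, and measure stained spot area per viable cell.

2. Before ranking, compare cells given tau–antibody complexes with and without Fcγ receptor blockade at your usual endpoint. About 3 µg/ml anti-CD16/CD32, applied 1.5 hours beforehand and included again with the complexes, works for this. If blockade brightens the cells, rewarding brightness will misrank receptor-dependent activity.

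3. Score tau lowering relative to the isotype control within each cell preparation, which is a workable way to rank antibodies in this setting. Report it as net lowering of cellular tau staining, rather than as uptake or degradation, since an antibody that blocks entry would also score well.

The lowering holds for several mouse IgG1 antibodies, while receptor dependence and the doubling are established for only one. Whether the pattern extends to adult or human microglia, or to human IgG1, isn't established. IgG2 antibodies in the BV2 microglial cell line appear to behave in the opposite way, and brightness is a reasonable readout of receptor-dependent activity where blockade dims the cells. For neonatal mouse primary microglia continuously exposed to low-dose insoluble tau and mouse IgG1, expect active antibodies to dim the cells, and rank by lowering by default.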